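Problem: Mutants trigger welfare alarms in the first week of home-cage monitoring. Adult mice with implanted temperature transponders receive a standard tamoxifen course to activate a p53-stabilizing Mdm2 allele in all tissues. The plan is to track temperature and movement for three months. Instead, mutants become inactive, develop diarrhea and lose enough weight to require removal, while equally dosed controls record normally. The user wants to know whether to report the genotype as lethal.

Reporting lethality now could blame the allele for harm that also required the injection. Intraperitoneal tamoxifen in oil can cause severe gut injury when p53 is primed, possibly because the bolus stresses the intestine just as p53 builds up. Controls lack that sensitivity and cannot reveal the problem. If your course was intraperitoneal, changing the route is the test that matters most.

1. Obtain approval for subcutaneous delivery. Mice over 20 g receive 3 mg on day 1 and 2 mg on each of days 2–4. Keep doses equal between any routes you compare.
2. Divide dose by concentration to get volume. At 20 mg/mL, draw up 150 µL initially and 100 µL thereafter. Vary the site along the back and inspect for leakage.
3. Try a few mutants and Cre-positive wild-type littermates first. Weigh them daily and examine tissues, especially gut, 5 and 10 days after the first injection.
4. Prove that induction worked, using allele-specific PCR, p53 accumulation and preferably a Cre reporter. Recombination should be similar between routes. A conditional Mdm2 deletion, if available, is a positive control: it is not rescued by subcutaneous dosing and should lose weight by about day 4.
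5. Follow p21. With E3-dead MDM2, expect a rise in gut and spleen near day 5 that fades by day 10 while p53 remains high. Liver and pancreas respond later.
6. Assay plasma lipase, ALT and AST, since normal weight does not exclude organ injury.
7. Monitor both sexes. Treated males of any genotype may develop hernias around day 60, so allow for these losses and log them separately.
8. Recheck recombination at the end, because unswitched cells may repopulate tissues.

If well-switched mutants now survive, the early losses depended on the procedure. This guidance has a narrow basis in E3-dead MDM2, so pilot it for any other allele. Ordinary lines can still be dosed intraperitoneally.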